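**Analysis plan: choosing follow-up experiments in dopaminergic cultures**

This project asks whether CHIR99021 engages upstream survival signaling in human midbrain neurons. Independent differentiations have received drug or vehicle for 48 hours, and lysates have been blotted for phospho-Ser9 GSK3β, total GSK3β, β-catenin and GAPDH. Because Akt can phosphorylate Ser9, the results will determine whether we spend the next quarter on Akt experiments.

The decision will rest on phospho-Ser9 normalized to GAPDH, interpreted alongside total GSK3β. The conventional phospho/total ratio is insufficient because CHIR99021 can both inhibit GSK3β and reduce its level, as in SH-SY5Y cells exposed to 10 µM for 24 hours. A smaller denominator alone could send us after Akt.

For every target, we will calculate (target/GAPDH in treated neurons)/(target/GAPDH in paired vehicle).

Differentiations will be included if loading is comparable and β-catenin exceeds a cutoff beyond vehicle variation. Independent pilots, ideally confirmed by AXIN2 induction, will define that cutoff, which must pass confirmed batches and fail vehicle-only pairs. Neither reduced GSK3β nor any phospho-Ser9 result will cause exclusion.

We will plot phospho-Ser9, total GSK3β and their ratio together. A reproducible gain in phospho-Ser9/GAPDH will justify testing Akt, without proving its involvement. A ratio increase driven solely by falling total will not count as more phosphorylated protein. Because GSK3β loss varies between systems, we will measure it in every differentiation.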